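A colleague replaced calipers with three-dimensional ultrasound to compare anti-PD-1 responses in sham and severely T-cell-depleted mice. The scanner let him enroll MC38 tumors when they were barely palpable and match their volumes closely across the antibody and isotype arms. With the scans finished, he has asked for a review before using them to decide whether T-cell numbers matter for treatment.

Precise matching cannot expose a deficit when the remaining T cells suffice, as they may against such small tumors. Before deciding, he should repeat the four arms at several starting volumes, including 100–200 mm³. Responses there differ from laboratory to laboratory, making a local check essential.

If larger tumors resist even in shams, he should give all arms 12 Gy locally plus cisplatin (4 mg/kg intraperitoneally) at 100–150 mm³, two days before starting antibody. This can reveal a benefit that only shams receive, although the evidence is limited and he should confirm it in a pilot.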